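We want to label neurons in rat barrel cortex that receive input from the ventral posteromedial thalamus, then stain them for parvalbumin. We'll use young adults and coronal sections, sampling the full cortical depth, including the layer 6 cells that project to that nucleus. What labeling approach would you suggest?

Your source and target exchange axons. In that arrangement, a tracer with two directions of travel yields a mixture that you can't infer from the strength of each projection. Thalamic AAV1 could therefore make corticothalamic cells look like recipients.

It's still worth piloting. In rat external globus pallidus, AAV1-Flpo at 7 × 10^12 vg/mL appears to label mainly striatal recipients despite a huge reverse projection. That is unexplained, other labs' results are mixed, and retrograde labeling could be substantial in your pathway.

Inject AAV1-Flpo into thalamus and a Flp-dependent reporter into cortex a week later, then wait over two weeks. Separately, map thalamic terminals and cells labeled by FluoroGold from the same site. Compare all three by layer. Reporter cells in terminal-rich layer 4, where FluoroGold should be absent, would support forward spread. Wherever the reference patterns overlap, as they may in deep layers, leave direction unassigned.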